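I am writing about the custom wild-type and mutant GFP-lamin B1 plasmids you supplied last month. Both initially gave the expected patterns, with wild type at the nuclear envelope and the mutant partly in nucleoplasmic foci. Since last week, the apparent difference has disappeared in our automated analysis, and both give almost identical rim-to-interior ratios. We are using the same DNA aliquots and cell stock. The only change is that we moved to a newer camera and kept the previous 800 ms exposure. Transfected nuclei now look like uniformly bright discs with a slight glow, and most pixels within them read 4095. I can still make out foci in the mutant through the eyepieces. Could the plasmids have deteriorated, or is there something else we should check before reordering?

Your plasmids are very unlikely to have deteriorated, and there is no need to reorder. The new camera is saturating: 4095 is the maximum in a 12-bit image, so the rim and interior are clipped to the same value.

Try 50 to 100 ms, then adjust until the brightest nuclei you intend to analyse peak at around 3000. If they still saturate, lower the illumination or gain. Changing display contrast will not help. Use identical settings for both constructs, subtract the background, and check your analysis thresholds and size settings, since the pixel size may have changed.

The saturated images cannot be rescued, so please exclude them and reimage, using your existing slides if available. An automatic flag for nuclei containing saturated pixels will catch this in future.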